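# Estimating founder genomes per cell with two reporters

In a plant DNA virus delivered by Agrobacterium, two reporter replicons on one plasmid can contribute very unequal shares of founders. Assuming 50:50 can then underestimate mean founder number, λ, by up to about half.

Wherever founders are drawn independently, unequal shares make double-positive cells rarer, mimicking a tighter bottleneck. The double-positive fraction alone therefore gives only a lower bound on λ.

The skew occurs with one construct carrying uvGFP and mCherry replicons of movement-defective tomato yellow leaf curl virus (isolate SH2) in *Nicotiana benthamiana* leaves. Green is the minority, yet the same replicons on separate plasmids are nearly balanced.

The cause is unknown. The inserts may affect replication differently, although that alone would not explain why linking matters. Alternatively, the plasmid may supply intact replicons unequally. Another replicon order or delivery route might change the skew, so do not assume that linking either balances or unbalances your reporters.

## Procedure

This workable recipe assumes independent, Poisson-distributed founders and no spread between cells. Its accuracy against a known founder number isn't established.

1. Confirm that separate plasmids reach the same cells, using two non-replicating reporters (OD 0.033 each, plus p19), then each replicon with the opposite non-replicating reporter (OD 0.05 each). This does not show that a linked construct arrives intact.

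2. Four days after infiltrating the replicons, count green-only (G), red-only (R) and double-positive (B) cells. Use at least ten 2.4 mm² fields per group and three repeats, setting thresholds on single-colour controls.

3. Calculate each colour's mean as λg = ln(1 + B/R) and λr = ln(1 + B/G). Then λ = λg + λr, and the green share is p = λg/λ. Comparing all green-positive with all red-positive cells understates the skew.

4. Check λ against the equal-share estimate, 4 artanh(f), where f = B/(G + R + B). A gap beyond repeat-to-repeat error means that the equal-share estimate is too low.

5. To pool repeats, fit one λ per condition and a separate p per repeat. Maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), where Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr substitutes 1 − p for p. Bootstrap leaves or plants for intervals.

6. If your conclusion hangs on λ, cross-check linked and separate constructs, each at OD 0.05 and 0.5. A stable λ argues against the inoculum being limiting.

## Which estimate to use

The 50:50 formula is adequate when green-only and red-only counts are similar, or when you need only a lower bound. Otherwise, in any two-reporter design, use all three counts and fit the share, which costs almost nothing.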